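On a quick reading, I would have taken mirin rescue as proof of degradation. BRCA-deficient cells show few reversed replication forks, this nuclease inhibitor brings them back, so the nuclease must have been eating them. But mirin also suppresses gaps left by a competing restart pathway, and may steer more forks into reversal to begin with.

My other reading was on ranolazine. It inhibits the late sodium current in mouse heart cells, which ought to shorten their action potentials. They lengthen instead, probably because other currents are affected. So a drug's second activity can either exaggerate the effect of interest or bury it. Now for next week's plates.

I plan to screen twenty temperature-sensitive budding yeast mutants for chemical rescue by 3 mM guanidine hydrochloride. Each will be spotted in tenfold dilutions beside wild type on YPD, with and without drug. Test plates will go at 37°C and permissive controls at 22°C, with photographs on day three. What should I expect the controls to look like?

I am adding a compound for one activity and reading an outcome that its other activities can also move. Growth is my fork count or action potential. Ranolazine is the closer match, since toxicity would oppose the improvement I want. The difference is that my two effects fall mainly on separate plates, so I needn't change compounds.

That part I have to know rather than deduce. Guanidine at 3 mM is nearly harmless at 30°C and usable at 37°C, but around 22°C it delays or abolishes colony formation even in wild type, most severely from diluted cells. My drug controls will probably look dreadful. I could easily discard a useful dose, or invent a cold requirement for guanidine's familiar target, Hsp104.

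I'll pilot 0, 0.5, 1, 2 and 3 mM at each temperature using my real dilutions, with wild type on the same batch at 30°C to check the agar. Controls can move to 30°C for mutants that tolerate it. The rest I'll compare with equally cold wild type, incubating longer to tell delay from failure. Poor growth at 22°C won't remove 3 mM from the 37°C screen.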